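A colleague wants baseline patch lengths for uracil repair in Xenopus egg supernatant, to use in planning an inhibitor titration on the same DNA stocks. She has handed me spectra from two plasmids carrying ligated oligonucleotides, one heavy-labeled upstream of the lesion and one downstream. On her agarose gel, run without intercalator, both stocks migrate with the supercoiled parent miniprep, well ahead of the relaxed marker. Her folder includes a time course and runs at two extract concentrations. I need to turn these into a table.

The patch lengths measured in egg extract depend on the topology the plasmid has when it goes in. A circle simply closed with ligase is relaxed, and it shows few patches beyond two nucleotides even when the extract can make much longer ones. That is when a baseline misleads and gyrase treatment is needed.

Her stocks, however, run with the supercoiled miniprep on a gel without intercalator. An ethidium gel would have left the question open, but this one shows that they are already supercoiled. The titration will use these very stocks, so I can analyze the spectra as they stand.

I'll start with the time course and take a point where repair has finished, probably about an hour. I'll note the plasmid and protein concentrations and check in her records that the lesion went in uncut, since prior incision shifts repair toward one nucleotide.

For each negative-ion peak from the excised fragment, I'll assign the charge and calculate mass = charge × (m/z + 1.008). Relative to the starting strand, a repaired product gains 14 Da for the change from U to T and loses about 15 Da for each fully labeled purine replaced. The positions of her labels then convert those counts into distances from the lesion.

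I'll divide each product's peak height by the summed heights of all repair products, leaving out any unrepaired strand. Molecules that have lost every label go into a final category marked as a minimum length. The upstream and downstream results get separate columns, because a molecule that keeps all its downstream labels may still have lost nucleotides on the 5′ side.

Finally, I'll tabulate the two extract concentrations separately and head the table with the sequence context and the words "supercoiled plasmid." She can plan the titration from that, at whichever of those concentrations she intends to use.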